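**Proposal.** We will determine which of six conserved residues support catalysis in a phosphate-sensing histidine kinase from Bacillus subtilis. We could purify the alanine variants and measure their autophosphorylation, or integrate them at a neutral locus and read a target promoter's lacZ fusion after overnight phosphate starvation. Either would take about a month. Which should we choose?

**Review.** The second option infers enzyme performance from an accumulated response to a strong stimulus. Wherever a little activity satisfies a test, large losses can pass unnoticed. Yeast with a splicing defect, for instance, can still grow on the reduced product of a spliced marker gene, because growth needs so little.

I suspect your promoter could be equally undemanding, although that is unproven for this kinase. Useful residues would then appear dispensable.

Choose purification, since normal reporter output cannot establish normal catalysis, however well replicated. Label equal amounts of protein with [γ-32P]ATP, include wild type and a variant lacking the phosphoaccepting histidine, and compare slopes within wild type's linear range in at least three runs. Base each residue's assignment on that rate.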